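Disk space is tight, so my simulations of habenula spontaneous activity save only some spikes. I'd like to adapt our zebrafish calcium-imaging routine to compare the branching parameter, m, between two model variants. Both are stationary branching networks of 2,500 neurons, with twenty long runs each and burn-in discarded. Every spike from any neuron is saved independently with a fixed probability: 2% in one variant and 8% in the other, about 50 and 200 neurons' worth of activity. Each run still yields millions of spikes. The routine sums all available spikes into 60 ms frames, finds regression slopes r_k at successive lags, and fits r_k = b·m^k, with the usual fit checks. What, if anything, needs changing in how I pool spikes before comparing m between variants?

The variants differ in sampling fraction as well as dynamics, so the issue is whether saving 2% rather than 8% can itself shift the fitted m.

Let A be the full spike count per frame, with mean μ and variance V, and let p be the saving probability. Because spikes are saved independently, the covariance between different frames is multiplied by p², while the variance becomes p²V + p(1 − p)μ. Every slope at a nonzero lag is therefore multiplied by the same factor, pV/[pV + (1 − p)μ]. This would bias a comparison of r₁ alone, but in the fit r_k = b·m^k it is absorbed entirely by b.

Summing into 60 ms frames could also matter. However, an exponentially decaying covariance remains exponential across non-overlapping frames from lag one onward, with only its amplitude altered. Both variants thus yield m per 60 ms frame. The saved spikes have not passed through a calcium indicator, so no indicator decay enters, and stationarity with burn-in discarded removes drift as a source of spurious slow correlation.

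Precision can still differ, since for equal underlying activity the 2% sample has an amplitude up to about four times smaller. With millions of spikes per run, the slopes are expected to be well resolved. A decay lost in noise would show in the existing fit checks, and the spread across twenty runs captures each variant's uncertainty.

Finally, the figures of 50 and 200 neurons' worth do not describe fixed subsets of cells. Both samples draw on all 2,500 neurons, so coverage is the same, and thinning the 8% data to match would only discard information.

Nothing in the pooling needs changing. Sum all saved spikes into 60 ms frames, fit each run with b free as planned, and compare m between the two sets of twenty runs.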